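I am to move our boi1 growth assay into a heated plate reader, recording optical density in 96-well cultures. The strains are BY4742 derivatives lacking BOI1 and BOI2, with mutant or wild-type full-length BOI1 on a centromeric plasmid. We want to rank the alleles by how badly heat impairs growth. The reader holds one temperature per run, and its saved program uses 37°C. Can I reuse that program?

I should not assume that 37°C is the harshest test. On agar, some of these plasmid-borne full-length mutants grow at 26°C, fail at 35°C and grow quite well at 37°C, so the saved program could rank a defective allele as healthy. Liquid wells may behave differently, which means I need to see the failure in the reader itself. I will preculture at 26°C, measure the temperature in the wells, and run the mutants beside their parent at 35°C. Once the mutants fail there and the parent grows, I will do the ranking at 35°C.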